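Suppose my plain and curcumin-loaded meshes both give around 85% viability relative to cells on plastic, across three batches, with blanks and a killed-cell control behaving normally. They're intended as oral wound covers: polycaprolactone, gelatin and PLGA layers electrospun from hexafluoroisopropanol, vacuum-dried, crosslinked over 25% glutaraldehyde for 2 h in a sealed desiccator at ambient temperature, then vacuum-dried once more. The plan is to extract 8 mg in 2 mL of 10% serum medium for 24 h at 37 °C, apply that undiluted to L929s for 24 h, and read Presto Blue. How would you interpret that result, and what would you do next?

At 85%, both meshes sit comfortably above the usual 70% cutoff for cytotoxicity, and curcumin adds no evident harm. What could undo that? My first thought is leftover glutaraldehyde, since you haven't quenched it and vacuum drying may not remove it all. But leached aldehyde would push viability down, so it can't have manufactured a pass. Both meshes had the same crosslinking, and everything leaching from them together costs only about 15% of the signal. Some of that might be aldehyde, but there's no substantial toxicity here to blame wrongly on the curcumin or polymers. The killed cells show that the assay can register death, and three batches agree, so I wouldn't change the crosslinking on this evidence.

Next I'd move towards the intended use, with direct contact on oral keratinocytes or gingival fibroblasts, then curcumin release and wet adhesion in simulated saliva. The straightforward reading holds: both meshes are non-cytotoxic to L929 cells as 24 h extracts at 4 mg/mL, with no apparent penalty from loading curcumin.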